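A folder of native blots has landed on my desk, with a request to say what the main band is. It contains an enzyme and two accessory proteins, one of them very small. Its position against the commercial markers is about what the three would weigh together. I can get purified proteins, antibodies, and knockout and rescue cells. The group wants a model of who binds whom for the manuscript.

So far I only know that three proteins stop at the same place. The small one bothers me. If it is disordered, a complex containing it might run well above its true mass, which would make the neat sum a coincidence. It could also stick to itself and put an oligomer in my band. Allowing for mixtures wouldn't rescue the arithmetic, because I'd still be predicting positions from masses.

First, I'll make a full candidate list, with lone subunits and self-oligomers as well as pairs and the trio.

Second, each pure protein gets its own dilution series on both native and SDS gels. Many bands on the former and one on the latter would suggest it oligomerizes.

Third comes the work that deserves most of my time. I'll build the candidate complexes, check what they really contain, and keep them cold so that short-lived ones survive. They go on the same gel as the sample and replace the markers as my ruler. Does any component sit in a membrane? If so, its standards must experience the sample's detergent and lipid, or go directly into the extract, before I trust a mismatch.

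Fourth, I'll blot from well to dye front for all three. Candidates that run elsewhere drop down my list, and I'll line up any cellular ladder against the pure one.

Fifth, I'll turn to the knockouts and rescues. Signal that lingers when binding is impossible is unlikely to be that complex. I need expression levels too, in case an overexpressing rescue manufactures oligomers.

Sixth, I'll do co-IPs across those lines and see whether binding follows the band.

Proteins will touch in my drawing only if migration and binding both say so. The rest stay apart, with inferences marked, and I can't exclude unseen partners. Other groups have had mixed results, and compact complexes can run true to mass, so I'll look at my standards before assuming any shift.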